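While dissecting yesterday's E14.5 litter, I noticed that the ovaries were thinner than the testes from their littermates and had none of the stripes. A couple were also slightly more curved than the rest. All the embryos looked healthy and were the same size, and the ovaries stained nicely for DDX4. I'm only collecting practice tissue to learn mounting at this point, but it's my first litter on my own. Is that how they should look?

Yes, that is just how they should look. At E14.5 the testis is plumper and striped because its Sertoli cells and germ cells have organized into testis cords, and it usually has an obvious blood vessel along its surface. The ovary has no comparable cords visible under the dissecting scope, so it looks thinner and evenly grainy. A little variation in curvature is normal too, both naturally and from how the tissue relaxes once it is freed. With healthy, evenly sized embryos and good DDX4 staining, there is nothing here to troubleshoot.

For mounting, the main thing is to avoid squashing them. Use a spacer about as deep as the tissue, usually 0.12 to 0.25 mm, or a layer or two of double-sided tape, under a number 1.5 coverslip. Move each ovary with a cut pipette tip rinsed in BSA or PBS with Tween so that it doesn't stick. Leaving some mesonephros attached gives you a handle for forceps and a landmark for orientation.

Lay the curved ones on whichever side they naturally settle, without trying to straighten them. Wick away the buffer, add mounting medium before they dry, and lower the coverslip slowly from one edge. If you use a glycerol-based medium, taking them through 25, 50 and 75% glycerol for about 15 minutes each reduces shrinkage. Seal the edges and store the slides flat in the dark at 4°C.

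Any spare testes make good material for your first few tries, and a photo of an ovary beside a testis will be a useful reference for your next litter.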